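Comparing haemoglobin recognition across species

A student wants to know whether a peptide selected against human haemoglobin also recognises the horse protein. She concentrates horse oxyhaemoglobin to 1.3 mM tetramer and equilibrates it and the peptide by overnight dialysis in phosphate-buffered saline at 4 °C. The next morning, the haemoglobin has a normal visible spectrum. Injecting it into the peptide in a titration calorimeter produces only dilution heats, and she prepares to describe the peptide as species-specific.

That conclusion is premature. Concentrated oxyhaemoglobin held overnight without reductant can lose binding, probably through oxidation of side chains, which the haem spectrum does not report. She should dialyse new samples of both partners with fresh 1 mM β-mercaptoethanol, repeat the titration, and subtract a haemoglobin-into-dialysate blank. Alternatively, she can promptly inject 600–800 μM buffer-matched peptide into freshly gel-filtered 20–40 μM haemoglobin, subtracting the peptide's dilution heat. How widely this problem occurs is uncertain, so she should also compare the original and protected haemoglobin using a known binder.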